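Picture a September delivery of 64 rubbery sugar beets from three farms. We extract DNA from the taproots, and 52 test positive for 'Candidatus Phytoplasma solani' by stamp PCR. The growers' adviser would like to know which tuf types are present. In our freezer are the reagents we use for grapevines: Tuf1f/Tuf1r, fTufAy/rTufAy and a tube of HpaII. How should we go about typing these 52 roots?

Notice that these are beet taproots. In this material, the standard nested PCR can miss nearly half of confirmed infections. Run it, but whenever the 940 bp band is faint or missing, amplify the original extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. That can recover almost all the failures, although the evidence is regionally limited, so count your own recoveries. Then digest every product in two separate tubes, HpaII at 37°C and TaiI at 65°C, beside references made with matching primers. Without TaiI, tuf-d passes for tuf-b.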